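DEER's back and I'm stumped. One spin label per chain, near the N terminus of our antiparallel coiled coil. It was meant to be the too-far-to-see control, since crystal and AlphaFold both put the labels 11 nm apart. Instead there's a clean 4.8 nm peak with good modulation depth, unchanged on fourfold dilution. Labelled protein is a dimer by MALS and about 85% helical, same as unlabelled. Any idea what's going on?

My best bet is that the distance is real and your dimer isn't the extended rod in solution. A clean peak that survives dilution argues against contacts between dimers, and neither MALS nor CD tells you the shape. I'd consider these causes, in order:

1. Each chain folds back into a hairpin, and two hairpins form a four-helix bundle. That preserves mass and helicity while roughly halving the length, which fits 4.8 nm if the labels sit at opposite ends. The crystal would then be an opened, domain-swapped form, which AlphaFold can also favour. Look near the middle for a heptad break or turn-forming residues.
2. The chains are parallel or in another register. However, parallel chains would usually put the labels about 1.5 to 3 nm apart, and slippage would need around 40 residues.
3. The label or freezing conditions favour a compact form, especially if the site is near the core. Try another exposed site or a different cryoprotectant.

The quickest test is sedimentation velocity or SEC-SAXS on both labelled and unlabelled protein, compared with values calculated from the crystal. An 11 to 12 nm rod should have an Rg near 3.5 nm, whereas a bundle would be nearer 2 nm and sediment appreciably faster. With SAXS, also get the length from P(r) and the cross-sectional radius from a plot of ln[qI(q)] against q². A bundle should be about 6 nm long with a radius of roughly 1.0 to 1.4 nm, against 0.8 to 0.9 nm for two helices, provided one species dominates. If both samples are compact, the fold is intrinsic. If only the labelled one is, blame the label. If both are rods, look at orientation and freezing.

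To test the hairpin directly, label both ends of one chain and mix with a five- to tenfold excess of unlabelled protein, unfolding and refolding if needed to exchange partners. A hairpin gives a short distance, while an extended chain stays out of range in either orientation.

Meanwhile, compare your modulation depth with a doubly labelled standard under the same settings, allowing for labelling efficiency. Any 11 nm pairs would blend into the background, so even a clean peak could come from a mixture of rods and bundles.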